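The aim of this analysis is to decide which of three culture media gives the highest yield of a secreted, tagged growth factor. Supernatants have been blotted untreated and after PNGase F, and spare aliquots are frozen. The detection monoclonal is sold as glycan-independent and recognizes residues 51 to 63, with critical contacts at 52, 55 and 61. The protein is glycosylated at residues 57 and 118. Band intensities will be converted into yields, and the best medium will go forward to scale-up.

The natural first choice is to quantify the PNGase F lanes, where each smear should become one sharp band. We will withhold that calculation until binding is validated, because those lanes could be blank despite abundant protein. Digestion converts asparagine 57 to aspartate, placing a negative charge inside the epitope. Neither glycan independence nor the absence of 57 from the contact list rules out lost binding.

We will stain the digests for total protein alongside an enzyme-only lane, and probe a duplicate blot for the tag. A stained, tag-positive band that the monoclonal misses will be scored as lost recognition, never as zero yield. Two blank blots will prompt a transfer check, and a missing stained band as well will suggest protein loss. We will also test EndoH, which retains the asparagine and may preserve detection.

Media will be ranked by tag signal against a standard curve, within its linear range. Support for this precaution is limited and some antibodies improve after digestion, so we will test ours on equal amounts of digested and untreated standard.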